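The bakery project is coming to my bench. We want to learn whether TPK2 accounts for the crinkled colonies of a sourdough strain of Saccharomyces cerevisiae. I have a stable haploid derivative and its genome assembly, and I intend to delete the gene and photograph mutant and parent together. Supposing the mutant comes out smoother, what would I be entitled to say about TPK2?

A knockout's appearance can depend on mutations its parent already carries. In Heitman Σ1278b haploids, RIM15 loss is barely visible alone but enhances the weak smoothing from deleting TPK2. That isn't established for sourdough yeast, but if it carries over, a defective RIM15 would make me overcredit TPK2.

I will inspect all of RIM15 in our assembly. If it is intact, I will use the parental comparison. If it is broken, I will compare parent and knockout with and without a repaired copy, matching ploidy and mating type, and take TPK2's effect from the repaired pair.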